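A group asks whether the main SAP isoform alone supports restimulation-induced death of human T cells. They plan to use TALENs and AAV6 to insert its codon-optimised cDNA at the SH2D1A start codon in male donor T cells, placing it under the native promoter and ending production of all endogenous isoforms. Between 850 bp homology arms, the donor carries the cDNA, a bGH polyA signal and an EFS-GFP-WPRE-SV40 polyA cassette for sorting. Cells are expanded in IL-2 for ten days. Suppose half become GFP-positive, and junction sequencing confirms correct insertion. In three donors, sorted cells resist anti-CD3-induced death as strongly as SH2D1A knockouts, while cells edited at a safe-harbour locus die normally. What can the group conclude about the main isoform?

The edited cells behave like knockouts, so we need to ask what they actually contain. The insertion was designed to do two things, to stop endogenous SAP production and to supply the main isoform. If it achieved only the first, we would see exactly this result.

Several other explanations are easy to set aside. The safe-harbour cells die normally, which argues against editing, AAV6 exposure or expansion in IL-2 causing the resistance. The donors are male, so there is no second allele to consider. Sorting deals with the half that lack GFP, and any unedited contaminants would increase death. Agreement among three donors makes chance unlikely, although a flaw in the construct would repeat in all three.

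Now consider the evidence that the replacement works. Junction sequencing shows that the DNA is in the right place. GFP shows that the EFS promoter is active, but GFP has its own transcript, so it says nothing about SAP. The WPRE belongs to that transcript too, and does not assist the SAP message.

Placing a cDNA at the start codon is attractive because the native promoter is expected to give native expression. That assumes the promoter is enough. Here the message has lost its normal splicing and its own 3′ untranslated region, its codons have changed, and another promoter sits immediately downstream. Any of these could reduce output. SAP is an adaptor that competes with inhibitory phosphatases for receptor binding sites, so too little of a perfectly good protein could leave cells resistant.

The alternative is that a minor isoform is indispensable. That is possible, but the main isoform contains the intact SH2 domain that binds these receptors, and a complete failure of rescue is more simply explained by a shortage of protein.

The group can conclude that this construct fails to restore death, but not that the main isoform is insufficient. My reading is that the knock-in probably makes too little SAP, and I would measure SAP protein in sorted cells against the safe-harbour and knockout cells on the day of restimulation. I am sure the isoform question remains open, and moderately confident that low expression is the explanation.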